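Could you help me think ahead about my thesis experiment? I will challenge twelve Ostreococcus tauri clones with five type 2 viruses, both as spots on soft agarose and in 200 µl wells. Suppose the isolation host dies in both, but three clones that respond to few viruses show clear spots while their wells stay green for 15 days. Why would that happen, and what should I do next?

That pattern is known in this system. Weakly susceptible strains can clear on plates without lysing in liquid, and wells can miss up to about half of their plate positives even when the isolation host agrees.

Nobody knows why. Semisolid growth might alter susceptibility, or results might vary between runs. A concentrated spot might also deliver a higher effective dose, perhaps clearing cells without the virus multiplying.

First, read the whole fluorescence curves against uninfected controls, looking for slow lysis or a dip followed by regrowth. Then repeat both assays on the disputed pairs with the same lysates, starter cultures, light and temperature. Include tenfold dilutions and a virus-free filtrate control.

Discrete plaques indicate propagation. Clearing confined to concentrated spots leaves infection unconfirmed, and clearing by the filtrate points to something other than virus. If more virus produces lysis in the wells, standardising the dose is the first thing to try, though it may not close the gap.

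Keep both assays for all twelve clones, and report them separately with their doses.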